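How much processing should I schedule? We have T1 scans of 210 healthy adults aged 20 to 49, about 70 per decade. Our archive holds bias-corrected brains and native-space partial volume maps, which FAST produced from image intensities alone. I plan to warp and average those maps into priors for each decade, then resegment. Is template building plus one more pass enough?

Best answer: You are recycling fitted results as assumptions, so their origin matters. When every fit has adjusted to the same faulty input, the average keeps the distortion. With FAST, this happens when the first pass uses standard MNI priors, even just to initialize. That appears to favor white matter over gray, and priors built from it need remaking.

For that to happen, though, an atlas must have entered the first pass. Yours used only intensities, so there is no MNI bias to hand down. These are exactly the maps you should be averaging.

Your schedule is enough. Build the three templates, transform the archived maps, and average each tissue. Then book 210 runs, with each person's age-matched priors used for initialization and final classification (`-A`, `-a`, `-P`).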